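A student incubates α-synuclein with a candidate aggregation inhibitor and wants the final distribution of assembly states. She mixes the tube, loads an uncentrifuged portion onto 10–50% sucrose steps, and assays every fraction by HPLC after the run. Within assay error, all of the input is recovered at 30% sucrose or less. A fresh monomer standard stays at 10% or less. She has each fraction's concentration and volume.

Each fraction contains a mass equal to its concentration times its volume. Assigning that mass is ambiguous at 40–50% sucrose, where dense oligomers can accompany fibrils, and protein there would call for pelleting the fibrils first. Here the lighter layers contain the entire input, so both dense terms vanish and the gradient suffices.

The balance reduces to T = A + B, where A is the mass in the standard's zone and B is the mass below it. Monomer is therefore 100A/T percent and oligomer is 100B/T percent, with no detectable fibrils. Fragile oligomers may score as monomer.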